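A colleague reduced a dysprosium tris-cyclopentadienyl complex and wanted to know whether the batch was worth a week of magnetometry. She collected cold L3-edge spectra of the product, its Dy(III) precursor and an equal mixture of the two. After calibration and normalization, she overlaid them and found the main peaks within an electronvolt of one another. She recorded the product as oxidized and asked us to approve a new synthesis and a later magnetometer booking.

Dy(II) in this ligand family is 4f⁹5d¹, so the added electron occupies a diffuse 5d orbital. It lowers the main peak, or white line, by only 0.2–1 eV, whereas a 4f electron would lower it by 7–8 eV. A good batch could give exactly her overlay.

Before rebooking, she should calculate d²μ/dE² for all three spectra on one grid, using the same light smoothing. The precursor should have an extra minimum 2–3 eV below its white-line maximum, distinct from the deep minimum of the peak itself. This marks a faint shoulder that reduction removes.

If the product lacks that minimum while the mixture shows a weakened one at comparable noise, the product was predominantly divalent in the beam and the booking can stand. If some of it remains, Dy(III) is present, and comparing early and late scans will help show whether it formed during measurement.

The check has no established detection limit. She would need a mixture series before using a purity figure to correct a magnetic moment.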